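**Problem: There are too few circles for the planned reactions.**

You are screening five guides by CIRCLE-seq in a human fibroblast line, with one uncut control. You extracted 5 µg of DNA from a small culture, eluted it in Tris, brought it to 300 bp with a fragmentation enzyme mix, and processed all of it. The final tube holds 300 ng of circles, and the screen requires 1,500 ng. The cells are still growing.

The usual remedy is to extract more DNA and scale up, and its weakness is that it accepts the current recovery without question. That matters when sonicated DNA returns a small fraction of a percent as circles. In those cases, switching to enzymatic fragmentation can sometimes remove the need for more material.

Your DNA was fragmented with enzymes and never sonicated. Its 6% recovery is also well above the roughly 1% implied by the standard protocol. Scaling up is therefore the right remedy.

1. Calculate the shortfall. You need another 1,200 ng of circles, and 1,200 ng divided by 0.06 is 20 µg of input. Aim for about 24 µg to leave a margin.
2. Freeze the existing circles, expand the culture, and extract the DNA into the same EDTA-free buffer.
3. Fragment it to 300 bp in parallel tubes, keeping the amount per tube and the digestion time unchanged.
4. Repair the ends, add A-tails, and ligate the uracil-containing stem-loop adapter.
5. Digest incompletely ligated fragments with lambda exonuclease and exonuclease I.
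6. Apply USER enzyme and polynucleotide kinase, then circularize at 5 ng/µL. Accommodate extra DNA by increasing the volume, since higher concentrations favor joining between molecules.
7. Clear the remaining linear DNA with Plasmid-Safe DNase. Purify and quantify the circles, and confirm that the batches total at least 1,500 ng.
8. For each guide, cleave 250 ng in 100 µL with 90 nM Cas9 and 90 nM guide. Leave Cas9 out of the control, then build and sequence all six libraries.
9. Verify that each intended target ranks at or near the top and that each consensus fits its guide and PAM. Examine odd reads, because enzymatic fragmentation occasionally joins nearby sequences from opposite strands.
10. Test the candidates by amplicon sequencing of edited and unedited cells, allowing for background of around 0.1%.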